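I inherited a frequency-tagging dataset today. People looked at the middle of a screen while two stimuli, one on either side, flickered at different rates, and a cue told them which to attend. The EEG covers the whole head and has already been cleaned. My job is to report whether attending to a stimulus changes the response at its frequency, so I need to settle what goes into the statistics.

My instinct is to take the electrodes with the biggest response, opposite each stimulus. But that assumes attention just scales a fixed pattern. The change could sit on the stimulus's own side, and pooling conditions before choosing wouldn't help me find it.

So I'll keep every electrode and run a cluster-based permutation test on each stimulus's attended-minus-unattended maps. I'll sum neighbouring, same-sign paired t-values passing p < .05, then randomly sign-flip people's whole maps 1,000 times, saving the largest absolute sum each time. With two tags, my clusters must beat that distribution's 97.5th percentile in magnitude.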